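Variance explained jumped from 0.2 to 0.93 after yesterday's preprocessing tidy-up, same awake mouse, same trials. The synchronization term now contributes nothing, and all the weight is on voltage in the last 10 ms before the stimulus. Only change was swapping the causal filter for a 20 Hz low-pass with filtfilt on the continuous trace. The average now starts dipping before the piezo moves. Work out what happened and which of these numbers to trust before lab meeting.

Trust the 0.2. The 0.93 is almost certainly leakage from filtfilt, which runs the filter forward and backward, so each sample includes information from the future. At 20 Hz, that spreads the evoked response tens of milliseconds backward, which is why the average dips before the piezo moves. The last 10 ms now contains a scaled copy of the response, so the model predicts the response from itself and has no use for synchronization. Cross-validation won't catch this, because the leak is within each trial.

The quickest check is to cut each raw trial at stimulus onset, compute the predictors from that segment alone, and refit against the same response amplitudes. The early dip should vanish and variance explained should fall back toward 0.2. For a slide, overlay the raw, causal and filtfilt averages around onset. If the raw average also dips early, check trigger timing and any upstream filtering.

To fix it, restore the causal filter for all predictors (lfilter or sosfilt in Python, filter in MATLAB), or simply average the raw voltage over the last 10 ms. Zero-phase filtering is fine for measuring the response itself, though 20 Hz will blunt a sharp whisker-evoked peak.

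At lab meeting, present 0.2, provided it came from held-out trials, along with the original synchronization result and its band. That is a respectable figure for an awake mouse. If the numerator was 1 to 5 Hz, it may be a little low, since waking states differ well above delta, so later try cross-validating upper limits out to 40 Hz, without the 20 Hz low-pass. Rerun anything else processed since yesterday's change.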